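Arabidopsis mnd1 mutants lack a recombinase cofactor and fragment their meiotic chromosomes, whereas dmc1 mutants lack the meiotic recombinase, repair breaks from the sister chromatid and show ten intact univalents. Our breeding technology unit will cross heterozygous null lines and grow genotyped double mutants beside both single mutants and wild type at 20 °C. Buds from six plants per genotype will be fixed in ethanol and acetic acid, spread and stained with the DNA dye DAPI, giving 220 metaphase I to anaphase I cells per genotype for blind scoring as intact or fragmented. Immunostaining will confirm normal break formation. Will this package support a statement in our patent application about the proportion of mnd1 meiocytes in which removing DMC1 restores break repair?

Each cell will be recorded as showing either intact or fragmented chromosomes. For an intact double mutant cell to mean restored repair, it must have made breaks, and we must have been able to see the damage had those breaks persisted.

Immunostaining covers the first condition. The second depends on whether broken pieces are free to move apart at the stages we score. At metaphase I, cohesin binds each chromatid to its sister, and around the centromeres that bond survives until anaphase II. All 220 cells would therefore be examined while something could still be holding a broken chromatid together. Blind scoring cannot help if the damaged chromosome really does look whole.

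Would enough damage hide to matter? Arm cohesion is lost at anaphase I, so I could argue either way. Only experiments on this double mutant can settle it, and in the limited results so far, apparently intact first divisions tend to give way to fragmentation in almost every second division. A few slides of later meiocytes would reveal such a gap.

We should not base the patent statement on this package, which very likely overestimates repair. We should make anaphase II the deciding stage, scoring fifty or more cells per genotype across the six plants and comparing the double mutant with both singles.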